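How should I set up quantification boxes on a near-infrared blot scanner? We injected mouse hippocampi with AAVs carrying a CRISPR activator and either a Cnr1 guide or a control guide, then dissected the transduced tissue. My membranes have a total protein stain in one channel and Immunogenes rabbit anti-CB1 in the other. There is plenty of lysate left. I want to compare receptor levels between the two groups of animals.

Draw two boxes per lane, one at roughly 45 kDa and one at roughly 33 kDa, and designate the upper one as your main outcome in advance.

The weak 45 kDa signal is what tends to respond to Cnr1 activation. It gains about two- to fivefold in cultured mouse neurons, but expect a little under a doubling in well-transduced hippocampus. The bright 33 kDa signal stays near baseline. A box around the bright band would therefore miss the effect, and a wide box would dilute it: doubling a quarter of the signal adds only 25% overall. Even bands that disappear in knockout tissue need not follow increased expression.

Use your spare lysate for serial dilutions, because fluorescence detection also has a limited linear range. Then subtract background and calculate, for each box:

Fold change = (band / total protein) / control mean of (same band / total protein).

Publish both values. Experience in other labs is mixed, so verify the result in independent animals, ideally with another antibody or by recording agonist-induced synaptic suppression in slices.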